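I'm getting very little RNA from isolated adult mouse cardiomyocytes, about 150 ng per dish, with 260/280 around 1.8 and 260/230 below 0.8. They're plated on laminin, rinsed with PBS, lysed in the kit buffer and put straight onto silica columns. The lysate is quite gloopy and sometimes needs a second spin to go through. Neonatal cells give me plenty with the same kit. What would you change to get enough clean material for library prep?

I'd add a proteinase K digestion before the column. Adult cardiomyocytes are packed with contractile protein that, along with DNA, clogs silica, which lowers the yield and traps guanidine. Neonatal cells have far less of it.

Lyse in about 300 µl of buffer with reducing agent and shear through a shredder column or 21-gauge needle. Then follow a fibrous tissue protocol, typically diluting with about 590 µl water, adding 10 µl proteinase K at 20 mg/ml and incubating for 10 minutes at 55 °C. Spin out debris, add half a volume of ethanol to the supernatant and load. Include on-column DNase, an extra ethanol-based wash and a dry spin, then elute in 15 to 30 µl, as your column allows.

If it still clogs, lyse in 1 ml TRIzol, extract with chloroform and clean up the aqueous phase on a column. If it flows freely but the yield stays low, count the attached rods before and after rinsing, since adult cells detach easily and you may simply need to pool dishes.

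Measure the result by Qubit and check integrity on a Bioanalyzer or TapeStation, because 260/230 is unreliable in dilute samples. Many library kits accept 100 ng or less, so your existing preps may be usable after a cleanup.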